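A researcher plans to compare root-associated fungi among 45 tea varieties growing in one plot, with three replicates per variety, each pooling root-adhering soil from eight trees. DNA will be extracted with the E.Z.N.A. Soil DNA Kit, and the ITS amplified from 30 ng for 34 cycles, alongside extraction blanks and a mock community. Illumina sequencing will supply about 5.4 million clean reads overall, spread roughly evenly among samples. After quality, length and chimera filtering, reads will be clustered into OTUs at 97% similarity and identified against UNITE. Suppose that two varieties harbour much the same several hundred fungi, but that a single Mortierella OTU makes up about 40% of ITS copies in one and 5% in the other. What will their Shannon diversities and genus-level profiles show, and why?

The variety with 40% Mortierella will have clearly lower Shannon diversity, despite similar richness. Its genus profile will show a large Mortierella block, with other genera at roughly 0.63 times their shares in the other variety (60/95), assuming similar proportions among them.

Shannon diversity reflects evenness as well as richness. If the remaining fungi have an index of 4.5 among themselves, using natural logarithms, the totals would be roughly 3.4 with the dominant OTU at 40% and 4.5 with it at 5%.

Shallow sequencing would not explain this gap. Dividing 5.4 million reads among 135 samples gives about 40,000 each, leaving roughly 24,000 for other fungi even in the dominated samples. A fungus at 0.05% would still yield about 20 reads, and those rare enough to be missed contribute very little to the index.

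The difference therefore reflects lower evenness. Because the profiles are proportions, the smaller shares of other genera need not mean that their absolute abundance has fallen.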